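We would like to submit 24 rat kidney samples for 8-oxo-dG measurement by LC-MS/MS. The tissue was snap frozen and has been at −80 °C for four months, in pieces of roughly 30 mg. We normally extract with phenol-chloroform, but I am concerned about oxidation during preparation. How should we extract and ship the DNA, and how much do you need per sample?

I would switch to a sodium iodide extraction with desferrioxamine, since phenol-chloroform can raise background 8-oxo-dG. Plan on 20 to 30 µg of DNA per sample, which 30 mg of kidney should provide, but confirm the minimum with the facility running the analysis. Four months at −80 °C is fine.

1. Homogenize each piece straight from frozen in ice-cold lysis buffer with fresh 0.1 mM desferrioxamine to suppress iron-driven oxidation, then pellet the nuclei.
2. Digest with RNase and then proteinase K at 37 °C, allowing about an hour for the latter. Keep desferrioxamine present throughout.
3. Precipitate with sodium iodide and isopropanol, then wash with 70% ethanol. Avoid drying the pellet completely.
4. Dissolve in 0.1 mM desferrioxamine in ultrapure water, unless the facility specifies another buffer. Quantify an aliquot and freeze the rest at −80 °C.
5. Ship overnight in screw-cap tubes on dry ice early in the week, listing sample IDs, concentrations, volumes and buffer.

Try two spare pieces first to check yield, and spread treatment groups evenly across extraction batches so that preparation artifacts cannot mimic an effect. Salting out with desferrioxamine is a reasonable alternative if you lack sodium iodide. If the facility offers extraction, sending the frozen tissue is simpler still.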